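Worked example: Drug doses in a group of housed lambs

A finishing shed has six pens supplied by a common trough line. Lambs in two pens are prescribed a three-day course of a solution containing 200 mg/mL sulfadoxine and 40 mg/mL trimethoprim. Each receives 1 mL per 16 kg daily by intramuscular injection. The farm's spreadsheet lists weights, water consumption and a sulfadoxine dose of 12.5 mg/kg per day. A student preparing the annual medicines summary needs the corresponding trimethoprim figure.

Records like these arise because farms often log a fixed combination under its main ingredient, leaving the second to be recovered from the label. Whether that is sound depends on how the medicine reached the animal. When concentrated stock is pumped into drinking water, one component may be selectively lost, and both must be measured at the trough. These lambs were injected, so they received the ingredients in their manufactured proportions and the ordinary calculation holds.

First find the ratio of trimethoprim to sulfadoxine, which is 40 ÷ 200 = 0.2. Then multiply the recorded dose by it, giving 12.5 × 0.2 = 2.5 mg/kg of trimethoprim per day. Over three days, this amounts to 7.5 mg/kg.

The injection volume provides an arithmetic check. A 32 kg lamb receives 2 mL containing 80 mg of trimethoprim, which is again 2.5 mg/kg.

For the annual summary, the student multiplies the total millilitres injected by 40 mg/mL and cites the label as the source. The water records are not required.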